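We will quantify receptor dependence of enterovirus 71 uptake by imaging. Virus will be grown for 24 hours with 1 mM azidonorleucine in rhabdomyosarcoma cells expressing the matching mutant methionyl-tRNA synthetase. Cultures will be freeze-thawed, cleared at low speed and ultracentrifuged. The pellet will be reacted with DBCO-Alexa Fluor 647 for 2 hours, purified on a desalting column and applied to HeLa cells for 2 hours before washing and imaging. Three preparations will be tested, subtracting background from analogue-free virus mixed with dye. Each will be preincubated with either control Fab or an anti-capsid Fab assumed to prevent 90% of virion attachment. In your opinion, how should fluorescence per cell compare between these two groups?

The comparison depends on how much of the fluorescence belongs to virions. The mutant synthetase puts azidonorleucine into any protein being made, host or viral. Enterovirus 71 shuts down host translation, but this takes hours, and cells not initially infected keep translating. Freeze-thawing then releases membrane fragments, vesicles, ribosomes and aggregates, many of which survive a low-speed spin and pellet with the virus. DBCO labels their azides too, and a desalting column removes only small molecules. Labelled host material is therefore likely to exceed labelled capsid, and HeLa cells can bind and internalise it within two hours.

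Your background subtraction will not cancel this. The analogue-free preparation contains similar debris, but without azides, so it accounts only for residual dye and nonspecific labelling. The specifically labelled host protein remains in both Fab groups, and an anti-capsid Fab will not block its uptake.

For the result to approach a 90% reduction, nearly all the corrected signal would have to come from virions. As a rough illustration, if they supplied 20%, blocking 90% of their attachment would lower fluorescence by only 18%. Even a half-viral signal would fall by just 45%. The actual share needs measuring, but such a crude pellet is unlikely to be nearly pure, and all three preparations will share the bias.

I expect the anti-capsid group to be only modestly dimmer than the control, and possibly indistinguishable, instead of falling to 10%. That would not demonstrate receptor-independent entry. Purify the virions through a density gradient, ideally after detergent treatment, and confirm on a fluorescent gel that the label lies mainly in capsid proteins. Include an identically processed, analogue-labelled mock infection to gauge host-derived uptake, and check the Fab's effect independently by measuring cell-associated viral RNA.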